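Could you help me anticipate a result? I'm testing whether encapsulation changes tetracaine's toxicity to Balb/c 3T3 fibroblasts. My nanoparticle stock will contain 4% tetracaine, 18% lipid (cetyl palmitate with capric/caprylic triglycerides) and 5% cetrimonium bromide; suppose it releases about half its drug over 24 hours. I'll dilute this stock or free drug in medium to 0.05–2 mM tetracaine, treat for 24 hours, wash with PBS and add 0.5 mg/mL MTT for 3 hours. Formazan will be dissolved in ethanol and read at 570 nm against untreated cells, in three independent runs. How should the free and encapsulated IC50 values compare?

Your MTT signal reflects the reducing activity of the cells still attached after washing, so it falls whichever ingredient kills or detaches them. If tetracaine were the only toxic component, releasing half of it over 24 hours would suggest an encapsulated IC50 roughly twice that of free drug, or somewhat higher.

However, your stock also carries cetrimonium bromide, a cationic detergent that damages membranes and mitochondria. At 5% it is about 137 mM, against about 150 mM tetracaine, so every dilution delivers nearly equimolar amounts. Your series therefore contains roughly 45 µM to 1.8 mM cetrimonium. As rough estimates, cetrimonium kills cultured fibroblasts over a day at a few to a few tens of micromolar, whereas tetracaine needs hundreds of micromolar. Binding to the particles and any serum will lower the free detergent, but it would have to keep well over 90% harmless for slow drug release to decide the result. That is unlikely, because adsorbed cetrimonium can transfer to cell membranes and the cationic particles themselves stick to cells. Particles containing no tetracaine would probably give almost the same curve.

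Residual lipid could also scatter light at 570 nm and mimic surviving cells, but after washing and ethanol extraction this should be far too small to hide extensive killing.

I expect the encapsulated IC50 to be much lower than the free one, probably near or below your lowest dose of 0.05 mM, while free tetracaine should give a measurable IC50 within your range. The nanoparticle curve may sit near the floor throughout, mainly reflecting surfactant toxicity. Extend the dilutions to about 0.5 µM tetracaine, and run drug-free particles and cetrimonium alone at matched dilutions. If the blank and loaded curves overlap, you will need a gentler stabilizer, such as poloxamer 188, to see whether encapsulation protects the cells.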